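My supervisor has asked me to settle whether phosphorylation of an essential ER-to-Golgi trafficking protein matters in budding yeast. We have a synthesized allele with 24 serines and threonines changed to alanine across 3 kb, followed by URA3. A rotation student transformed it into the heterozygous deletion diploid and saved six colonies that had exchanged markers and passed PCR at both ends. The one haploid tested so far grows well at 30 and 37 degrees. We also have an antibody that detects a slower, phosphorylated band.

Good growth is also what I would see if this haploid had only some of the alanines. The deleted chromosome had no coding sequence, but its partner did, and recombination or repair could have used it to erase mutations while URA3 landed correctly. The mechanism and frequency are uncertain, so I have to read the gene myself.

1. I'll sporulate all six transformants, amplify the whole gene from genomic DNA of marked haploids, and sequence across all 24 positions. Everything else rests on this. Sites near the fragment ends or far from URA3 get extra attention, and mixed peaks would suggest an additional wild-type copy.

2. I'll look for four viable spores per tetrad and 2:2 segregation of URA3. If marked spores die, I'll sequence the integrated allele in that parent diploid, which may hold the complete mutant.

3. I'll name each strain for the changes it really has. A reverted site is untested, and its loss does not show that it matters.

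4. If reversion keeps happening, I'll avoid integration by putting the full allele and its native promoter on a centromeric plasmid. I'll transform the heterozygote, sporulate, recover haploids with both deletion and plasmid, and verify the allele again. Copy number varies, so the control must be wild type on the same vector.

5. To see whether phosphorylation fell, I'll divide the shifted signal by the protein's total signal in each lane, then divide that by the wild-type fraction on the same gel, using at least three independent samples. The shift is only a proxy, and some may persist.

6. I'll look for subtler defects in cargo transport kinetics, in localization, and in backgrounds lacking parallel pathways.

If a verified strain still grows normally, I can say that phosphorylation at the confirmed sites is unnecessary under these conditions. Unmapped sites could still matter.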